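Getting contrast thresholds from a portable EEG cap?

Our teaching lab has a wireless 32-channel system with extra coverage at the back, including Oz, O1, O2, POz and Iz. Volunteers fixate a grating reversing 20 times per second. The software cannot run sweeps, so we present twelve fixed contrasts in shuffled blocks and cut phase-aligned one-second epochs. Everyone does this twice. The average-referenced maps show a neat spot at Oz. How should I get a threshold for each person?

Best answer: Change the reference before anything else in the threshold calculation. The whole-head average leaves in background activity shared across the back of the head, and it can bring in jaw and movement artifacts. Nearby electrodes share much of that noise but less of your compact response, so subtracting them can improve detection even though the amplitude shrinks.

Repair bad channels, then subtract (Oz + O1 + O2 + POz + Iz)/5 from every channel. At Oz, this approximates a Laplacian. Don't pool those five afterward, since they sum to zero.

Average the epochs at each contrast and take the 20 Hz Fourier amplitude. Calculate z = (amplitude − noise mean)/noise SD, using 13–18 and 22–27 Hz as noise. Keep each person's electrode with the highest mean z over the six strongest contrasts. Reading from high contrast to low, the threshold is the last nonsignificant level with at least three of its four predecessors above 2.33.

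The evidence comes from sweeps, so check your design by comparing z-scores, failed estimates and between-run ICC(3,1) under both references.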